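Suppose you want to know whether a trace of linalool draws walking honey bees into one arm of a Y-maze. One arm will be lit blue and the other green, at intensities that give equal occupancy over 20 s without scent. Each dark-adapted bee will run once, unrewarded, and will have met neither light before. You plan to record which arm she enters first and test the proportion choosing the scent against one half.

**1. What does equal occupancy tell you about first entries?**

Time in an arm depends on both entering and staying, so equal totals can conceal unequal first choices. This happens when walking honey bees choose between UV and either blue or green. With the lights matched over 20 s, only about a third enter UV first. If both colours are unfamiliar, UV pulls ahead around the middle of the trial and the totals even out. A first-entry experiment with such a pair needs lights calibrated on first entry and a measured control rate.

**2. Is one half the right expectation in this experiment?**

Yes. The lights are blue and green, and both are new to every bee. Under those conditions, a pair matched on time stays balanced from the first choice to the end of the trial. Earlier training with one light would call for equally exposed controls, since a few brief exposures reduce the time bees spend in a colour relative to a novel one. These bees have no such history, so the existing match is enough.

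**3. How should you run and analyse it?**

Keep the intensities as they are. Fix the number of bees beforehand, and define an entry, for example as the whole body crossing a line at the mouth of the arm. Put the scent with blue for half the bees and with green for the rest, balancing left and right within each half. Give the other arm solvent alone at the same airflow, and clean and air the maze between runs.

Count the bees that enter either arm, n, and those that enter the scented arm first, k. Report k/n with its 95% confidence interval, along with the number that made no choice. Then test k out of n against 0.5 with a two-sided exact binomial test, as planned.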